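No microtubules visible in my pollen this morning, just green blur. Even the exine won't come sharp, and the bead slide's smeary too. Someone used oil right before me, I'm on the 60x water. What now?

You almost certainly have oil on the water objective. Smeary beads and exine put the fault in the optics, so your pollen is probably fine.

Take the slide off and blot the front lens with lens tissue. Then draw a fresh piece, moistened with the facility's approved cleaner (often pure ethanol or isopropanol), once across it without pressing. Repeat with new tissue until no greasy film remains, which can take several passes. Wipe any oil off the stage insert too.

Both slides you used may now carry oil, so clean the bead slide and mount fresh pollen under a new No. 1.5 coverslip, or you'll put it straight back. Add a fresh drop of distilled water and check the beads first. They should be crisp points that blur evenly as you focus through them.

If they're still soft, reapply the water to clear any bubble, then check that the correction collar, if there is one, is near 0.17 mm and adjust it for the brightest, tightest beads. On a confocal, also make sure the pinhole is back at about 1 Airy unit.

Should that fail, try the beads with another objective. A sharp image there points to the 60x, so ask the facility manager to inspect it rather than scrubbing harder. Meanwhile, an oil objective will do for pollen lying against the coverslip.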